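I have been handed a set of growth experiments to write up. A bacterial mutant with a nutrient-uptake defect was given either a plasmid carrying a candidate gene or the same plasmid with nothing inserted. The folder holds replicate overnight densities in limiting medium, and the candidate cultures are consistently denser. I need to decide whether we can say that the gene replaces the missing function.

A quick yes could credit the gene for merely interrupting a harmful vector. Empty pBAD30 promotes prophage lysis in *E. coli* GR536, and disrupting its cloning site eases that. Whether our pair behaves similarly is unknown, so I need plasmid-free and inactive-insert cultures alongside ours. I will read OD600 every six minutes, look for dips below about 0.25 on linear axes, and spot supernatants from that period on a phage-sensitive lawn. If only empty vector suffers, I will replace it and require an advantage over healthy controls specifically under limitation.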